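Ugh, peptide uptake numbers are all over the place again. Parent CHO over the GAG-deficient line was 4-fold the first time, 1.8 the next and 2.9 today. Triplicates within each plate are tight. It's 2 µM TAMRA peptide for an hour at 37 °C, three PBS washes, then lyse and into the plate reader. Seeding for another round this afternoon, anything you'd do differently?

I'd change the wash. PBS leaves cationic peptide on cell surfaces and plastic, so your lysate reports uptake plus a variable amount of stuck material. Tight triplicates point to differences between days, with wash timing, confluence and peptide stock the main suspects.

1. This afternoon, count and seed both lines to reach about 80% confluence together, allowing for different growth rates. Keep the time to assay fixed, and include cell-free wells, no-peptide wells and a separate 4 °C plate.
2. Make one 2 µM mix for both lines from a single-use aliquot in low-binding tubes. Keep serum content identical between runs.
3. After the hour, wash three times for five minutes with cold PBS containing 0.5 mg/mL heparin. Trypsinise for about ten minutes at 37 °C, pellet, wash and lyse in fresh tubes, leaving plastic-bound peptide behind.
4. Subtract background, normalise to protein, and read at fixed gain alongside peptide standards in lysis buffer. A high 4 °C signal suggests leftover surface peptide or direct entry.

Check the raw numbers from your three runs too. If the mutant sits near the blank, small background shifts could explain the whole spread. If it still wanders, use flow cytometry with a viability dye, since dead cells soak up peptide. At that point, also stain EDTA-detached cells of both lines with 10E4 for heparan sulfate, and subclone the mutant if it is mixed. Even low-passage stocks can carry positive cells that narrow the gap, though a takeover should give a steady fall rather than your rebound. All three runs do agree on the direction.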